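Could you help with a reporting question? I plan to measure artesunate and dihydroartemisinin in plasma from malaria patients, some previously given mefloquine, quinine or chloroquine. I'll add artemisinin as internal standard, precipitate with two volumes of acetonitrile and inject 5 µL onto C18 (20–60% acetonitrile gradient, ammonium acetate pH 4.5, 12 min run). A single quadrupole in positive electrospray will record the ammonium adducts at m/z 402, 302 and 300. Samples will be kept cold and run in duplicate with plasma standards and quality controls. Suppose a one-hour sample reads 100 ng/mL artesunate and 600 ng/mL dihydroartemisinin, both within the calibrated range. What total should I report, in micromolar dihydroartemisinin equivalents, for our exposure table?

I need to add these on a molar basis, because each artesunate molecule yields one dihydroartemisinin. The right molecular weights are those of the neutral compounds, 384.4 and 284.4, since the ammonium adducts only serve for detection. Before adding, I want to consider whether either reading is likely to be wrong.

Could the earlier drugs contribute signal on a single quadrupole? Protonated mefloquine, quinine and chloroquine appear at m/z 379, 325 and 320, away from the monitored ions. Mefloquine's sodium adduct at 401 would have an isotope peak at 402, but that is a small fraction of a minor ion, and it would also have to coelute with artesunate. Ion suppression likewise needs coelution, and quinine and chloroquine should elute well ahead of these analytes. A predose sample, run blank and spiked, would check mefloquine, but I see no reason to adjust the numbers.

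Could the compounds change during handling? Cold limits artesunate hydrolysis, and any that occurs simply moves material from one term of my sum to the other. Destruction of the peroxide by haem would matter more, because acetonitrile exposes haem in haemolysed plasma and artemisinin may not track the losses. I would question a red sample or one with a depressed internal standard area, but nothing described suggests either here.

That leaves the arithmetic. Artesunate is 100 divided by 384.4, or 0.26 µM, and dihydroartemisinin is 600 divided by 284.4, or 2.11 µM. The sum is 2.37 µM, so I would report about 2.4 µM dihydroartemisinin equivalents (about 674 ng/mL), labelled as the combined plasma concentration of the two compounds at one hour.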